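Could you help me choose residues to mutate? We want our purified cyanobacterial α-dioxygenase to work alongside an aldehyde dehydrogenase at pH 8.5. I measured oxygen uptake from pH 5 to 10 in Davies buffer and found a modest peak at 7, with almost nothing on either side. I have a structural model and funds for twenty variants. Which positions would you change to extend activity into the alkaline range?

A pH profile records the enzyme's response to the buffer ingredients as well as to pH. Davies buffer contains phosphate, which can strongly suppress α-dioxygenases. Inhibition may vary with protonation, so your wild type might already work at pH 8.5. Find out before ordering variants.

Repeat the curve in separate 0.1 M buffers: acetate at pH 6, Tris–HCl at 7, 8, 8.5 and 9, and glycine–NaOH at 9 and 10. Leave out PIPES, HEPES and MOPS, which may also inhibit. Measure replicate initial rates at 25 °C with 2 mM myristic acid and 1% (v/v) Triton X-100, checking pH before and afterward.

Run Davies buffer alongside Tris at pH 7 and 8.5, since buffer sensitivity is known for only a few homologues. Plot absolute rates by buffer, keeping both Tris and glycine visible at pH 9.

If Tris supports enough activity at 8.5, test the coupled reaction there with the wild type. If the alkaline decline persists in both Tris and glycine, mutagenesis is justified, and the new curve is your baseline.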